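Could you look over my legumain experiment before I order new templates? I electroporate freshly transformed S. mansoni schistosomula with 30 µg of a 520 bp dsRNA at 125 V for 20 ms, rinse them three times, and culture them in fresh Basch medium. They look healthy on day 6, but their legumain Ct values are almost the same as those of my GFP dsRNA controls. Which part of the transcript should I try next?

Keep your construct and leave it in the medium. These young worms are silenced mainly by continued soaking, probably because they start swallowing dsRNA almost immediately. Pulsing and rinsing removes at most about 15% of a gut transcript like legumain, and about half of a tegument transcript. Soaking should remove over 75% of either.

Skip the pulse and hold about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg dsRNA. Labs report mixed results, so run your old protocol alongside, with GFP controls for both.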